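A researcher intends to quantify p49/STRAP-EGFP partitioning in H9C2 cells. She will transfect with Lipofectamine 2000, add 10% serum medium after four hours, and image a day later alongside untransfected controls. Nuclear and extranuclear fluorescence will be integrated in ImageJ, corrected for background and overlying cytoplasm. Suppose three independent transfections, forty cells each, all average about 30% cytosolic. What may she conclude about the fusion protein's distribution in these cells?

If your 30% turned out to be wrong despite clean controls, I would look first at what was fluorescing. Untransfected cells establish background, but cannot show whether EGFP is still attached to p49/STRAP. Free EGFP would spread through the cell and inflate the cytosolic share. Assuming roughly three quarters of it lay outside the nucleus, though, about 40% of all the fluorescence would have to come from free tag to explain your whole cytosolic signal. That would be heavy cleavage, and nothing here points to it. Minor cleavage would shift the estimate by a few points, and an anti-GFP blot would settle it if the exact figure became important.

The other thing those controls cannot see is timing. All three transfections are sampled at a day, so they could agree while the protein was still accumulating or beginning to saturate nuclear import or retention. However, nuclear transport generally works over minutes to hours, and EGFP maturation is also short compared with the expression period. A large backlog of newly made fluorescent protein is therefore unlikely, as is a lingering acute response to serum added some twenty hours earlier. Saturation may raise the cytosolic share in the brightest cells, which you can see by plotting that share against total intensity in your existing data. It would still be a real distribution of the fusion under your conditions, so it limits extrapolation without invalidating the measurement.

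You can conclude that, a day after transfection in serum-containing medium, p49/STRAP-EGFP is predominantly nuclear in H9C2 cells, with about 70% of its fluorescence in the nucleus and a reproducible 30% outside it. These are shares of the total amount, and because the nucleus is the smaller compartment, its enrichment by concentration will exceed the 2.3-fold ratio of those shares. Report this for the expressed fusion at that time point, since the endogenous protein need not have exactly the same split.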